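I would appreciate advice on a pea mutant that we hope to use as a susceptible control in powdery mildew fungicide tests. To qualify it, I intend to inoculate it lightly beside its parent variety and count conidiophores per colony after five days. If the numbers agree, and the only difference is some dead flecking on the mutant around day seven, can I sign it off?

Day-five counts cannot register defenses that act later. In Arabidopsis edr2-6, another late lesion former, sparse early scoring misses resistance that is plain a week after heavy inoculation. Pea may behave differently, so try about 100 conidia/mm² and day seven as a first attempt, beside your planned assay and with the same plant and spore batches. Stain with trypan blue and count mature conidiophores per mm² in random fields, whether living, dead or empty. Should the mutant-to-parent ratio fall clearly below your day-five ratio, choose another susceptible control.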